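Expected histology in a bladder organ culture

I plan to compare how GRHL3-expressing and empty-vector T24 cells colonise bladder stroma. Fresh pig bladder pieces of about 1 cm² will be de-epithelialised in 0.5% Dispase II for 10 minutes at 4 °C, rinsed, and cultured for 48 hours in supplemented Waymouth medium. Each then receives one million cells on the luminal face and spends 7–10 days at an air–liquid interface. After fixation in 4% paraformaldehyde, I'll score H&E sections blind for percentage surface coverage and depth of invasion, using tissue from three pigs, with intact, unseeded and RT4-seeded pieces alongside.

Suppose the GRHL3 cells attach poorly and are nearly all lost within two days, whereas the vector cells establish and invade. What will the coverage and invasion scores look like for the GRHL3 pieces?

Let's follow everything that could end up as epithelium on the slide, starting with the pig's own lining. Dispase must penetrate the urothelium to loosen its basement membrane attachment, which usually takes hours to overnight in the cold, or a shorter incubation at 37 °C. Ten minutes at 4 °C followed by a rinse will probably leave many basal cells behind.

Could those survivors matter? Urothelium repairs quickly, and we give it 48 hours before seeding and another 7–10 days afterwards. At a rough migration rate of a few tenths of a millimetre daily, even scattered patches could resurface much of a 1 cm² piece.

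Now we add the human cells. The vector cells establish and invade, while the GRHL3 cells disappear, leaving the surface to pig urothelium. At scoring, H&E cannot reliably distinguish that regrowth from a differentiated, non-invasive human layer, which is just what we might expect GRHL3 to produce. The unseeded pieces should expose the problem by growing a similar lining.

So we should expect substantial, possibly near-complete coverage with essentially no invasion in the GRHL3 pieces, resembling the unseeded controls. This would look like suppressed invasion even though the cells had failed to attach. We should strip more thoroughly, with longer Dispase treatment and gentle scraping, and confirm denudation histologically at seeding. We should then score only cells positive for a human-specific marker, such as Alu in situ hybridisation, including a day-two sample. Human coverage would be near zero, and invasiveness could not be assessed.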